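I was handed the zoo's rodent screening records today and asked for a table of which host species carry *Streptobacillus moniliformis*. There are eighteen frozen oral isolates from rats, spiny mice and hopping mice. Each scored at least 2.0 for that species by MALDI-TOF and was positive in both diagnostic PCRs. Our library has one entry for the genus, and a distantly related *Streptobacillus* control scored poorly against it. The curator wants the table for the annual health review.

A quick tally could credit *S. moniliformis* with hosts that actually carry a sister species. With no competing entry, a close relative can clear 2.0, and it can pass both PCRs too. Our distant control never tested that. I will tabulate everything as "*Streptobacillus* sp.", rats included, until near-complete 16S and a *groEL*, *recA* and *gyrB* tree place each isolate. Doubtful ones must reach 95–96% average nucleotide identity with the type strain. Evidence for this error is thin and mixed, so I will also run a confirmed close relative on our instrument.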